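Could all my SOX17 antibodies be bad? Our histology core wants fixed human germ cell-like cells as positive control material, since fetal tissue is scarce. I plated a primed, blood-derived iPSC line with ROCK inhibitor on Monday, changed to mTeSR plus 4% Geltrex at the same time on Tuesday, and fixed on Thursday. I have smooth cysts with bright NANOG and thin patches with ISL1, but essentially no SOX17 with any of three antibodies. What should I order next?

Before ordering anything, move Tuesday's Geltrex addition to Monday. Your slides probably contain no germ cell-like cells. Cultures first overlaid at 24 hours become epiblast-like cysts or amniotic tissue, which would explain your NANOG and ISL1. With an overlay at about 2 hours, amnion-like cells emerge and induce germ cell fate nearby, with no added BMP4. Adjusting density or putting a gel bed underneath will not make up for the delay.

1. Coat your surface with 1% Geltrex at 37°C for an hour or more.
2. Plate single cells at 30,000/cm² in mTeSR with 10 µM Y-27632. Note the time and incubate at 37°C.
3. Two hours later, gently replace the medium with mTeSR containing 4% (v/v) Geltrex, mixed cold, and 10 µM Y-27632. This is the decisive change. The ROCK inhibitor belongs in this first overlay because the cells have only just been dissociated.
4. At 24 hours from plating, feed with fresh overlay lacking Y-27632.
5. Replace the overlay every day, always including Geltrex.
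6. Fix spare wells along the way. Look for ISL1 by 24 hours, SOX17-positive cells without ISL1 near 36 hours, and small clusters by day 3.
7. Co-stain TFAP2C, SOX17 and NANOG, as SOX17 by itself could mean endoderm. Divide positive cells by total cells for your yield.

Expect a few percent on day 3. By day 8, roughly a fifth should be TFAP2C/SOX17 double-positive, which may make better control slides. Irregular cysts and some mesoderm-like cells are normal. For a matching negative slide, include 500 nM LDN193189 for the first two days.

The evidence on exact timing is coarse, so try 2, 12 and 24 hours with your line and pick by day 3 counts. If uniform cysts persist, recheck the timing and Geltrex concentration first. These cells resemble early germ cells, so do not rely on them as controls for later stages.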